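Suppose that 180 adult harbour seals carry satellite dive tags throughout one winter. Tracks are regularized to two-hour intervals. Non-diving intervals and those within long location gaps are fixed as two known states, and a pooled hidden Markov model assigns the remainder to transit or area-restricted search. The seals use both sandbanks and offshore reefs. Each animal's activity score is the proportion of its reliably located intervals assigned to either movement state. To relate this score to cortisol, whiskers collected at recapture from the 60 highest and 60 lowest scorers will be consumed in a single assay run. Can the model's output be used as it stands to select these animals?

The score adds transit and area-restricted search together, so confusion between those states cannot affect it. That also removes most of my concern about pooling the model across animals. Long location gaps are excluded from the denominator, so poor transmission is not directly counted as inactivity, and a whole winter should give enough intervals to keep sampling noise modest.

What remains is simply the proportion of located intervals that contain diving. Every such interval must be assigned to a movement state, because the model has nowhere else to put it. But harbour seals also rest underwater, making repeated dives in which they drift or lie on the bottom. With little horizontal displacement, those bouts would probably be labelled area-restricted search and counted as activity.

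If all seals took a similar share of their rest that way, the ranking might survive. But which ranking do I actually need? The study relates cortisol to a score that is already defined, and that definition amounts to the share of reliably located intervals spent diving. A seal that often rests submerged really does dive in more of its intervals, so its score is correct even if others rest ashore. Where seals rest bears on how a cortisol association should be explained, but removing those dives would mean selecting on a different quantity.

Could any refit of the model make me regret the whiskers I had consumed? Take a seal with 1,000 reliable intervals, of which 300 are fixed as non-diving. Whether the remainder splits into 500 transit and 200 search or the reverse, it scores 0.70. Fitting that seal alone, or adding another movement state to suit the reefs, would only redistribute the same 700 intervals. That holds for all 180 animals, so nobody could cross either cutoff.

I would use the output as it stands, select the 60 highest and 60 lowest scorers, and run the assay as planned.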